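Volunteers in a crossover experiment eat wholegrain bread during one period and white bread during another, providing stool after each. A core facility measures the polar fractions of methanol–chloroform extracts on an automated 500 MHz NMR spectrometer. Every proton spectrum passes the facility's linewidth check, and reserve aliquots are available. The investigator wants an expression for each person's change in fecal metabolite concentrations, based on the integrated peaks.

The usual approach subtracts one period's integral from the other's, assuming that anything unwanted cancels within a person. However, each stool extract can carry its own broad background at 1–5 ppm, probably macromolecular, while still passing a linewidth check.

Write the spectrum as y = s + b, with sharp signals s and background b. A window of width w has integral I = A + wh, where A is metabolite area and h is mean background height. The paired change is therefore ΔI = ΔA + wΔh. If bread alters h, an unchanged metabolite appears to respond. Dividing by a reference area merely rescales the error.

To see whether h varies, plot all spectra together at equal scale and compare the valleys between peaks across periods. Flat, coincident baselines need no correction.

If large molecules supply b, separation by size should remove it. The preferred remedy is thus to ultrafilter all the fecal water. Give 3 kDa filters ten rinses to remove glycerol, and spin at 4 °C and 14,000 × g for 30 minutes.

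When only some matched aliquots from each period can be filtered, estimate b instead. Between peaks, s approaches zero while b changes little, so the lowest nearby point approximates b. For phased spectra, this gives:

z(i) = y(i) − min[y(i−n), …, y(i+n)], where n = W/(Hz per point).

Minima pick out downward noise, leaving a positive offset. Remove it by subtracting the average of the first sixteenth of z, which should be empty.

The search width W must reach past peaks yet follow the background. Start at 175 Hz, but test other widths because that value comes from rat feces at 700 MHz. Use whichever best reproduces the filtered baselines for both periods. Discard the widened water region and recalculate the changes.

Confirm that baselines converge, and estimate bias from raw minus corrected integrals. Accept changes that persist at nearby widths and after filtration. Better consistency does not prove accuracy, so test key metabolites by standard addition.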